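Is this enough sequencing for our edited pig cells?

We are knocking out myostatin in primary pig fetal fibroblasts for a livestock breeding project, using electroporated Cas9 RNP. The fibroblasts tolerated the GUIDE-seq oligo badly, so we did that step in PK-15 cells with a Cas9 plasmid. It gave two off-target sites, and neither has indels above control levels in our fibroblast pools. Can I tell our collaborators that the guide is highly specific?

Not yet. You can tell them that two sites showed no detectable indels. PK-15 with plasmid sounds like the tougher test, but the oligo doesn't catch every rare cut, and changing cells and delivery can reshuffle which sites get edited. Your fibroblasts could have indels at places that only a sequence search would suggest.

Search the pig genome for matches with three or fewer mismatches over the guide's PAM-proximal 19 bases. Put all of them on a panel with your two hits, regardless of how they behaved in PK-15. Then deep-sequence the lot in fibroblasts treated with your production RNP dose, using mock-electroporated cells from the same isolate for background. Recheck small signals in a second isolate. If any hold up, try high-fidelity Cas9, resequence, and verify knockout efficiency and viability.

Send your collaborators the selection criteria, site count and detection limit, noting that unlisted sites and large rearrangements aren't covered. Support for this comes from limited work in human cells, so the wider panel is how you find out whether it affects yours.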